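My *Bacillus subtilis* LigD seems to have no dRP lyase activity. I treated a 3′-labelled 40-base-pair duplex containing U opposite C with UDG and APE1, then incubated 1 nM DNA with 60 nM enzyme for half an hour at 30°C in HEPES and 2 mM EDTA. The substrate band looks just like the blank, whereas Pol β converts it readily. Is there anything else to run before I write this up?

Yes, repeat it under conditions that let LigD fill the one-nucleotide gap. Unlike Pol β, it shows release only after filling, so your buffer blocks a prerequisite even though the lyase chemistry is metal-independent.

Replace the EDTA with 0.6 mM MnCl₂ and compare no nucleotide, 10 µM dGTP and 10 µM GTP. Reduce with borohydride, then count adenylated and newly sealed strands alongside the 5′-phosphate product, correcting against your blank. If release appears only with nucleotide, the open gap explains your negative result.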